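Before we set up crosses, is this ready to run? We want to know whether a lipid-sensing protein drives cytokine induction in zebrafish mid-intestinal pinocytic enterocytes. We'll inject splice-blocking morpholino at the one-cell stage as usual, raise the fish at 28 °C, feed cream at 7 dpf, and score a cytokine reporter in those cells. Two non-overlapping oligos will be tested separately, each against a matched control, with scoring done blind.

Most reviewers would ask about off-target effects, and your two independent oligos are the right provision for that.

My attention goes to the long gap between dosing and testing, in cells that could be dosed directly. People load a poorly permeant reagent early because they assume that there's no way in later, and growth then dilutes it. But cells that specialise in gulping fluid offer a way in, and enough of their cargo can slip out of vesicles to be effective.

By 7 dpf your injected oligo will have largely worn off. The reporter could respond normally with both morpholinos, and you'd wrongly rule out the sensor. Meanwhile, the very enterocytes you're scoring will be drinking whatever the larva swallows.

I'd change the delivery before you start. Skip the injections, and move 6 dpf larvae into fish water containing 20 µM of the same morpholino. It needs neither conjugation nor gavage. Give the cream after 24 hours, with oligo still present, and keep it there until scoring. If the sensor is long-lived, allow about 48 hours of exposure.

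This gives a partial knockdown that can be enough to block a dietary response, but only count on it in the pinocytic segment. Measure its size by quantitative RT-PCR on cells sorted from 50–100 intestines after a soak in fluorescein-tagged oligo, against cells given a tagged control.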